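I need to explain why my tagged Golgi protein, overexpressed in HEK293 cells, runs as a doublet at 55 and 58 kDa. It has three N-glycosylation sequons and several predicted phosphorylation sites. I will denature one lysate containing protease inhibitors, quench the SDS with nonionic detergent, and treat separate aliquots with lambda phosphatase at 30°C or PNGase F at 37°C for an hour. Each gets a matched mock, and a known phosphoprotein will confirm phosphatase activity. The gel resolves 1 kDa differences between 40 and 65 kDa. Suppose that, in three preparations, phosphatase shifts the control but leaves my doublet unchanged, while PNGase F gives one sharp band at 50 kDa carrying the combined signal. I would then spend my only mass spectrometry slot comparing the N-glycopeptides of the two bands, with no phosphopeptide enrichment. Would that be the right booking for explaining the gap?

A gap of 3 kDa could come from one extra N-glycan, from different processing of the same glycans, or from phosphorylation, which can slow a protein more than its mass suggests. The sizes alone cannot choose among these, so my decision rests on the digests.

The unchanged doublet after phosphatase is my weaker evidence. The control shows that the enzyme worked, and denaturation should have exposed the sites, but a resistant phosphate remains conceivable. If a phosphate on the polypeptide caused the gap, though, I would expect two bands to persist after the glycans were removed. The same holds for a clipped terminus or an O-linked modification. Instead I would have one sharp band at 50 kDa, well within the range where my gel resolves a third of the original separation.

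Could I get a single band because one form had disappeared? An hour at 37°C might allow proteolysis or aggregation, but I have included protease inhibitors, and the matched mock undergoes the same incubation. More decisively, the product carries the combined signal of both bands in three preparations. Losing either form would have removed its share, so the two have almost certainly converged. The protein may still be phosphorylated, but I have no reason to think that this separates the bands.

What remains open is whether the forms differ in how many sequons are occupied or in which structures they carry. Overexpression could produce either by straining glycan addition or processing. That limits what I can say about the endogenous protein, but the doublet I need to explain is the one in these cells. Comparing the bands site by site addresses both possibilities, provided my search includes the unmodified sequon peptides, since an empty site yields no glycopeptide.

Given those results, I would be confident that N-glycosylation accounts for the gap, though unsure which site is responsible. I would book the slot for the N-glycopeptide comparison of the two bands and leave out phosphopeptide enrichment.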